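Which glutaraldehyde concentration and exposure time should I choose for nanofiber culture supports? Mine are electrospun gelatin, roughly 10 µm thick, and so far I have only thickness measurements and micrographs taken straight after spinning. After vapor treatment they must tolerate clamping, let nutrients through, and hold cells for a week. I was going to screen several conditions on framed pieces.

Best answer: The usual approach is to frame the mat and look for a gentle exposure, but neither step removes the humidity that can weld gelatin fibers together. Weak solutions also leave them soluble, so expect a day at most from 15% or below.

Put a disposable layer under the gelatin instead.

1. Electrospin about 175 µm of polyvinylpyrrolidone (PVP), follow directly with your gelatin, and keep the stack desiccated.
2. Working in a fume hood, enclose it over 25% glutaraldehyde for 90 minutes at room temperature.
3. Clamp it into the insert dry, with gelatin on the seeding side, without bending it.
4. Immerse it to dissolve the PVP, give it four hours in 2 M glycine, wash twice with buffered saline, and equilibrate in medium.

The thick PVP appears to take up the moisture. It collapses into a supporting film, while the gelatin above retains its pores and fiber diameter. How much protection it adds is uncertain, so include gelatin alone in your first run. Image both faces before wetting, expecting fibers above and film below.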